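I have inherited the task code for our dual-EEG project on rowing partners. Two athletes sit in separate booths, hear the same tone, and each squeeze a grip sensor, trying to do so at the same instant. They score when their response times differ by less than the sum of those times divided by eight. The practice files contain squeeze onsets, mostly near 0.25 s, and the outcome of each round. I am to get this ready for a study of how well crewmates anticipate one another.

What would happen if each rower ignored the other? At 0.25 s the margin is about 63 ms, and two quick reactions often land that close anyway. They could score just by racing the tone, whether they use a grip or a button. I need to make that pay less.

I will measure each response time (RT) in seconds from tone onset. Below 1.6 s, I will compute A = (exp(RT) − 1)/2.5, and otherwise use A = RT. A point will require |RT1 − RT2| < (A1 + A2)/8. That cuts the margin at their present speed to about 28 ms, with no noticeable jump at 1.6 s. The gap must stay raw, since compressing it would undo the penalty.

They also need a reason to change tactics. I will say, "Squeeze at the same moment as your crewmate. Think beforehand about how soon to go. Responding fast makes this harder." The formula and breakpoint stay with me. Each round gets 5 s for planning and a 6 s timeout, and false starts and missed squeezes cost a point.

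Will that be enough? Support is thin and results differ between labs, so I must check it here. I will have some pilot pairs race and others try to coordinate. If the racers score as often, I will tighten the fast margins while keeping the curve nearly continuous. Since waiting also buys a wide margin, I will plot RTs and raw gaps beside the scores, run by run to catch changes over time. I will also rescore rowers who never played together, whom true partners should beat.

For the EEG, I will subtract those artificial pairs' coherence to reduce shared task effects. Longer rounds shift the task frequency, so I will pick the band from the spectrum averaged over all conditions. I cannot promise that the new scoring will raise coherence.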